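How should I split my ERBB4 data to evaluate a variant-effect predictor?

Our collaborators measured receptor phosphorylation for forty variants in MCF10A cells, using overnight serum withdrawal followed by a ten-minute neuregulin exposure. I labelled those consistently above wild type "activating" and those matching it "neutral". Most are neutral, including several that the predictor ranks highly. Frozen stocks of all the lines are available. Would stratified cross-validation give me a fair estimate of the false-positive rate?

No split will give a fair estimate until the neutral labels are checked. That assay can make activating ERBB4 variants indistinguishable from wild type, so some apparent false positives may be correct predictions. Keep the reproducible positives and relabel the matches as undetermined.

Ask your collaborators to reassess those lines after the extended deprivation used in growth assays:

1. Recover early stocks and confirm receptor levels, since wild-type expression can decline over months in EGF even under selection.
2. Set up low-density cultures in complete medium. Every batch needs wild type, vector and an established activator such as S303F.
3. After one day, wash and replace the medium, omitting EGF while retaining 10% serum and the other additives. Count this as day 0.
4. Give half of each line's wells 50 ng/mL neuregulin-1β continuously, and feed both halves at the same times.
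5. Collect lysates on day 8. Measure phospho-ERBB4, total ERBB4 and a loading control, adding phosphorylated EGFR, ERBB2, ERBB3, AKT and ERK as support.
6. Supply total receptor values and phospho/total ratios scaled to wild type under the same treatment.
7. Run matching 96-well growth plates at 2,000 cells per well, scaling the day 8/day 0 viability ratio to wild type.

Assign "activating" wherever phosphorylation repeatedly exceeds wild type, with greater confidence if growth also rises. Disregard negatives from batches in which S303F did not separate. Other negatives should go into a second system, such as IL3-deprived Ba/F3, because activation often shows in just one cell background.

Support for this schedule comes from few variants, and there is no validated numerical threshold. A control time course can check the duration locally.

Finally, run your stratified evaluation, using variants negative in both models as the provisional negative class. Exclude unresolved variants and state how many there were. Without retesting, you can report recovery of the known positives, but you cannot estimate a trustworthy false-positive rate.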